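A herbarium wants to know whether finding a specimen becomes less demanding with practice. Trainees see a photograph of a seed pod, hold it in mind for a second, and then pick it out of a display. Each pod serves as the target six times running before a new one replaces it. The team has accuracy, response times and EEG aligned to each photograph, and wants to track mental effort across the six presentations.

The customary analysis calls late voltage a late positive component (LPC) and equates higher values with greater effort, but this assumes that the underlying wave is positive.

Object photographs tend instead to evoke a frontocentral negative slow wave. Write the voltage on presentation r as V(r) = B − A(r), where A is that wave's size and B is everything else, assumed constant. Then V(later) − V(first) = A(first) − A(later). A fading negativity therefore raises the voltage, exactly as a growing positivity would.

Since subtraction cannot distinguish them, identification must come first. Using averaged mastoids and a 200 ms pre-cue baseline, collapse across presentations, plot Fz, Cz and Pz, and map 475–700 ms. If you find a sustained frontocentral negativity, take its signed mean at Cz and read a rise as shrinkage.

Earlier negativities also fade, so measure the N2 (200–250 ms) and N400 (350–450 ms) separately. A late effect with the N400's map and repetition pattern may reflect lingering familiarity.

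The slow-wave interpretation has limited support, so compare it with the trainees' speed and accuracy before inferring effort.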